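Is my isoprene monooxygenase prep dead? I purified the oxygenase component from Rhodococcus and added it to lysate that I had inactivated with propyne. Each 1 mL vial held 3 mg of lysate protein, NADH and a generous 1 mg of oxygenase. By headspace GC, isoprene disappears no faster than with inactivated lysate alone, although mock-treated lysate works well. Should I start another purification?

Best answer: Try less enzyme first. You are adding 0.33 mg per mg of lysate protein, and even 0.25 can make an active preparation look dead. The lysate holds only so much ferredoxin and coupling protein. Surplus oxygenase probably ties them up, leaving fewer working complexes and a lower total rate.

Start near 0.1 mg per mg instead. Keep your 3 mg of lysate protein and try 0.075, 0.15, 0.3 and 0.6 mg of oxygenase. You need the whole series because that ratio rests on little evidence and batches may differ.

Repeat both lysate controls, include a buffer blank, and put 0.6 mg into mock-treated lysate too. If that vial slows down, your preparation is inhibitory at that dose. Where the rate rises in proportion to dose, subtract the inactivated lysate's rate and divide by the milligrams added to get apparent specific activity.

If nothing works, add purified ferredoxin and coupling protein, each equimolar with the oxygenase. Then check iron content and the small γ subunit before you purify again.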